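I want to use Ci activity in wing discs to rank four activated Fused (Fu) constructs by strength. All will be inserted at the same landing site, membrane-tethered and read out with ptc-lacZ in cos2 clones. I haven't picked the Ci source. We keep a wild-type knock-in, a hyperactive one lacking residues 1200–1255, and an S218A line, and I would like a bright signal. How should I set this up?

Position effects would be most people's first concern, but the shared landing site takes care of them.

The harder choice is the detector, since you may end up stacking two modifications to increase its signal. A ranking requires that more input give more output. Changes that each raise output need not preserve that relationship when combined.

Your clones already lack Cos2, and both mutant alleles lack a Fu site, with the deletion removing S1230. With either one, an effective kinase could give a dimmer clone than a dead kinase, and you might discard your best construct.

Although Fu strongly stimulates intact Ci without Cos2, it fails to stimulate variants missing a site cluster and often suppresses them. Hyperactive deletions are no exception. The evidence is limited and the cause unknown, but it is enough to decide your choice. Use the wild-type knock-in as the only Ci source, at the same dose throughout. Include clones without added Fu, and clones with a proven activated Fu, which should roughly double the signal. Rank by the increase over baseline, and score anterior Engrailed too, in case ptc-lacZ saturates.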